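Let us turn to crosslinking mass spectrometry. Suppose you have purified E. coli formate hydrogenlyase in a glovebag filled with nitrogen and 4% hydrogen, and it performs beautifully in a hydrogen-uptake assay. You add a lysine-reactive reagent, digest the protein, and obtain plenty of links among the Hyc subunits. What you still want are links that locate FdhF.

A crosslinker can only capture a partner that is there, and your glovebag preparation has probably lost nearly all its FdhF. Remember that protecting cofactors and preserving contacts are separate goals. For this interface, take fermentatively grown cells and lyse, purify and crosslink in air, using HEPES because Tris consumes the reagent. Check first that FdhF travels with the complex on gel filtration. You will keep it on some complexes while sacrificing most hydrogenase activity, so present the links as coming from air-exposed enzyme, and interpret any near the damaged [NiFe] site carefully.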